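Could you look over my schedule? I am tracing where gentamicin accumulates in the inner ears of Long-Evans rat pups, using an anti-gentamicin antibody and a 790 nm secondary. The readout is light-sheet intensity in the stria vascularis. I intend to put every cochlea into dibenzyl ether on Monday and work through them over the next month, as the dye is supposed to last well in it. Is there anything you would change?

Yes, split Monday's batch, because a durable dye does not guarantee a stable background. Mouse stria left in that solvent beyond one to two weeks fluoresces nonspecifically at 647 nm and particularly 790 nm, sometimes above true staining. You would read that as drug uptake.

Dehydrate only what each session needs, three days beforehand, and finish imaging inside a week. Otherwise, clear with ethyl cinnamate, after checking that residual pigment doesn't obscure gentamicin. Skip the rocker, which can damage the sensory epithelium. Rat timings are unestablished, so watch for strial brightening in no-primary controls.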